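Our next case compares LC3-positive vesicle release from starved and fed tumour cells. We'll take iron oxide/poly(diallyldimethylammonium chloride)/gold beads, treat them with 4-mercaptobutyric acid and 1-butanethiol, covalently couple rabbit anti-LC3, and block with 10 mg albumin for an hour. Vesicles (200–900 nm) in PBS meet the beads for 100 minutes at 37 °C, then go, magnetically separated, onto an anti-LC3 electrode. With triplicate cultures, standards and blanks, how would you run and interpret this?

Let's draw the sandwich first: a bead antibody holds a vesicle, and exposed LC3 elsewhere on that vesicle binds the electrode. A particle of 200–900 nm can carry many copies, so the two antibodies need not compete. We are measuring accessible LC3-bearing material, with anything sealed inside unseen.

Could the beads stick without vesicles? The polymer is positively charged and could attract membranes, but the gold, thiol layer and albumin should suppress that considerably. Sticking would have to approach the sample signal to matter. We can see its size with non-immune IgG beads carrying the same samples, and I would expect it to be modest.

The more relevant risk is that starvation changes the cultures themselves. Fewer surviving cells would lower apparent release, while dying cells could shed LC3-bearing debris in our size range. A few percent difference in cell number cannot explain a twofold change, although substantial death could. We therefore use a short starvation, confirm similarly high viability and count the cells at harvest.

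We also need comparable media, because serum brings its own vesicles. Washing the cells and using the same vesicle-depleted, dialysed serum in both arms, while withdrawing the chosen nutrients, deals with this. Transferring the vesicles into PBS keeps medium differences away from the electrode.

So we run the assay as planned, collecting for equal times, clearing cells gently and pelleting the large vesicles identically, without a 0.22 µm filter. We use one bead batch, wash after capture, process unconditioned media as blanks, and read two dilutions within the standard curve. We report vesicle-standard equivalents per viable cell per hour, then the starved-to-fed ratio. An increase is plausible, though it depends on the cell line, and would mean greater release of surface-accessible LC3 material. Particle counts would help distinguish more vesicles from more LC3 on each.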